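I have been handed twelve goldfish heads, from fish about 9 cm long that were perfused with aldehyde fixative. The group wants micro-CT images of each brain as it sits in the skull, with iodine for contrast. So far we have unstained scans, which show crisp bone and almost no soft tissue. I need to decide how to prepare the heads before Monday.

Fish lenses absorb enough iodine to harden the X-ray beam, which can falsely darken nearby brain. My unstained scans cannot predict this. Before staining, I will therefore nick each eye at the corneal margin, cut the ligament and muscle holding the lens, and lift it out without tugging. The eye cups stay, protecting the optic nerves. The skulls stay closed too, since stain replaced daily should reach these brains in about four days. The bias has not been quantified, so I will inspect the first stained scan for streaks around the orbits.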